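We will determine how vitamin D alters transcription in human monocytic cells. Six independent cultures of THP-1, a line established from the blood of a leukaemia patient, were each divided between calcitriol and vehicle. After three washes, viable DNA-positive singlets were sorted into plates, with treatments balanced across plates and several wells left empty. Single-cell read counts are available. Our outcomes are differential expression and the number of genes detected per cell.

The source of the cells determines whether the standard model needs extending. When leukocytes are sorted directly from blood, red cells can survive lysis and enter wells beside them, leaving globin in a large minority of libraries. Such data need a per-well globin score as a covariate. Our material is an established line grown without red cells, so we will use the standard analysis with no carryover term.

We will first remove wells with low depth, few detected genes or a high mitochondrial fraction, setting thresholds without reference to treatment. Empty wells will provide the routine check on background.

For differential expression, we will sum counts within each culture and treatment, normalise for library size and fit a negative binomial model containing culture and treatment. We will report fold changes at a 5% false discovery rate.

For gene detection, we will downsample wells to a common depth and compare treatment means as six matched pairs. Cultures serve as the replicates in both analyses because cells from one flask are not independent.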